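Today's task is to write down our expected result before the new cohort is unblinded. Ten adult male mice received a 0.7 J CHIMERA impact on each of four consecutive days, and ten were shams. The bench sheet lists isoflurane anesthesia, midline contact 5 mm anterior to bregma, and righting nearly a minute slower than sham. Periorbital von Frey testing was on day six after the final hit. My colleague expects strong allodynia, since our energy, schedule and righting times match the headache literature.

The entry that decides my forecast is the contact point. On this schedule I'd expect a clear fall, somewhat under a gram, from hits over bregma. From 5 mm farther forward I'd expect almost none, even though the piston lands closer to the skin we probe. Mice are slow to right after either, so that agreement tells me little about facial pain.

I'm writing down "near sham, probably no detectable difference." Support for this is narrow, and it doesn't exclude a small shift, a change on another day or spontaneous pain.

After unblinding, I'll report injured minus sham with a confidence interval. If it's flat, I'll check contact with an inked piston before anyone raises the energy or retrains the tester. Elevated brain Gfap wouldn't settle matters, since forward hits can activate glia too.

The next run should include sham, our present site and bregma as a positive control, with heads aligned by external landmarks and energy held equal. I'll compare the sites directly, adding grimace near day five and trigeminal Egr1 near day seven.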